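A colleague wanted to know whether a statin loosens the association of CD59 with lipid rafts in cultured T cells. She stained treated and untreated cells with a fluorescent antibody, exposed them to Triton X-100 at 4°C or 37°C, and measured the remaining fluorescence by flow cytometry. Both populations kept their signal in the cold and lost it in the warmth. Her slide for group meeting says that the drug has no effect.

That slide is premature. Cold preserves even weak association and warmth disrupts even strong association, whichever instrument reads the outcome. She needs an extraction between the two.

She should try untreated cells at several temperatures around 20°C, which is only a first guess, and select the one where fluorescence starts to fall. Holding that temperature and the exposure time constant, she should divide background-corrected fluorescence after detergent by that without detergent, then compare at least three independent cultures per condition by Welch's t-test. Lower retention with the statin would indicate weakened detergent resistance.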